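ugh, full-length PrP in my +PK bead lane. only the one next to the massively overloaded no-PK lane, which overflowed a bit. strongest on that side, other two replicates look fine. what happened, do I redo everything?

That's almost certainly spillover from the no-PK lane, and no, you don't need to redo everything. You saw the well overflow, the band is strongest on that side, and the other two replicates are clean. Incomplete digestion would give a band running evenly across the lane.

If you have any of that sample left, just reheat it and rerun it, with no new digestion. Include one good replicate for comparison, load about a tenth as much of the no-PK control, and put the marker or a lane of plain sample buffer between it and the digests. If the full-length band disappears, that settles it, and you can use the new blot.

If the band persists, it's in the tube. Either that bead was underdigested, perhaps because it wasn't fully submerged or missed some PK, or undigested material was carried over on a tip. Only then would I repeat that condition with fresh beads and its controls. Adding more PK to the finished sample isn't a reliable rescue, because heating in SDS makes the prion core digestible too.

If there's nothing left, keep the two good replicates and record that lane as excluded because of overflow. Don't quantify it, even below the full-length band, since undigested PrP and its fragments overlap the resistant bands. Two agreeing replicates will do for an exploratory result, but run a replacement if you need three for statistics or your protocol requires it.

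Next time, dilute the no-PK control so that all wells get the same modest volume, and load it last, at the far edge. That also stops its signal from swamping faint neighbours during the exposure.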